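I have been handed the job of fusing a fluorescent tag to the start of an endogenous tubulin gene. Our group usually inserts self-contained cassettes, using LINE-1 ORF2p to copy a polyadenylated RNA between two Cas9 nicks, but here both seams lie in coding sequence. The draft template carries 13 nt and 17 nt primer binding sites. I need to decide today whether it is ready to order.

The 13 nt first-strand site worries me. ORF2p favors poly(A) and extends mismatched primers, so the genomic flap can apparently start on the tail despite its perfect match. I could get only half clean reads there while the other seam exceeds 95%.

I'll order both sites near 30 nt, hoping for roughly 80% clean at similar efficiency. Going to 50 nt risks losing insertions. Support for those lengths is narrow, so I'll sequence each seam separately, divide indel-free by all quality-passing reads, and look for extra bases from the template's tail end.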